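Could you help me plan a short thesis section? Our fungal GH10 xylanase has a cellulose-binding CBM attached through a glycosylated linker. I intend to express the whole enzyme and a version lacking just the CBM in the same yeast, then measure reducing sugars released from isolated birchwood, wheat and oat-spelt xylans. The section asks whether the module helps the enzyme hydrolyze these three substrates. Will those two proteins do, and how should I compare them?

Those two proteins will do. A deletion that keeps its linker can mislead on milled straw, where it may perform worse than the bare catalytic domain and exaggerate the module's benefit. Reports on that differ from lab to lab, so people working on straw should check with both truncations. Your substrates are all isolated xylans, on which the leftover linker carries no penalty, and the ordinary deletion answers your question.

1. Purify both proteins in the same way, and confirm on a gel that the whole enzyme has kept its module.
2. Determine molar concentrations from absorbance at 280 nm, using each protein's own extinction coefficient. Equal masses would give the shorter protein more active sites.
3. Measure both melting temperatures and choose an assay temperature well below the lower one.
4. Prepare a single batch of each xylan, and hold the buffer, pH and substrate concentration the same for both proteins.
5. Run a short time course at a few enzyme concentrations to find a range where product rises linearly with both time and dose.
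6. Assay the proteins side by side in that range, at least in triplicate, with substrate blanks, enzyme blanks and xylose standards.
7. Convert the slopes to rates per mole of enzyme. For each xylan, calculate rate(whole)/rate(deletion) and its confidence interval.

Expect ratios near one, since a cellulose-binding module has little to attach to in isolated xylan. A narrow interval around one supports the conclusion that the module gives no benefit on that substrate, while a wide one calls for more replicates. Word your conclusion for these three xylans, because it does not tell you what the module does in a plant cell wall.

Go ahead with the two constructs you have planned.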